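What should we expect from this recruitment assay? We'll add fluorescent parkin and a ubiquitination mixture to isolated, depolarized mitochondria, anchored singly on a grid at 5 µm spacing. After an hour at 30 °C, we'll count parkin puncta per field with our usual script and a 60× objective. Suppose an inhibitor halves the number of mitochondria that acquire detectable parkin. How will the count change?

You're equating one spot with one unit, which fails if units can combine into a single signal. At hyperexcitable fly synapses, for instance, a supposed single-vesicle event probably often represents several. Similarly, some intact cells sweep their mitochondria into one or two masses, so an inhibitor can reduce punctum area and relative intensity while barely touching the count.

For that to happen, the mitochondria must be able to meet. Yours are fastened down individually, much farther apart than your objective's resolution limit. Every punctum is therefore one mitochondrion, and each that fails to acquire detectable parkin removes one from the total. Expect about half as many puncta, and run the script as it stands.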